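Can a neuron fail without looking dead? I've been reading that worms expressing APOE4 have trouble laying eggs, yet counting broken axons or missing egg-laying neurons reveals little. The trouble tracks bent and hooked axons, which arise for unknown reasons. A checklist that insists on the classic lesion acquits everything else.

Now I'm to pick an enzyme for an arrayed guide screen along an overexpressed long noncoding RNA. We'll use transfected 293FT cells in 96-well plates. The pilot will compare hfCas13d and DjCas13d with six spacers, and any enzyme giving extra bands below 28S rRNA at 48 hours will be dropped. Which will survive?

Those bands are my classic lesion, familiar from CasRx, and disturbed gene expression is the failure I actually care about. Only the scoring problem carries over from worms. The particulars belong to Cas13d: hfCas13d sometimes makes the bands, perhaps having inherited CasRx's substrate preference, while DjCas13d keeps rRNA intact and dysregulates hundreds more genes. So DjCas13d should survive, and one unlucky spacer could cost me the cleaner enzyme.

I'm striking out the rule, since rRNA is unsafe even as a veto. Both plasmids will carry untargeted mCherry, and I'll run targeting and non-targeting guides in triplicate. At 48 hours I'll subtract background and take the targeting to non-targeting fluorescence ratio for each enzyme. With knockdown comparable, the screen gets whichever is nearer one. A tie goes to triplicate RNA-seq against each enzyme's own control.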